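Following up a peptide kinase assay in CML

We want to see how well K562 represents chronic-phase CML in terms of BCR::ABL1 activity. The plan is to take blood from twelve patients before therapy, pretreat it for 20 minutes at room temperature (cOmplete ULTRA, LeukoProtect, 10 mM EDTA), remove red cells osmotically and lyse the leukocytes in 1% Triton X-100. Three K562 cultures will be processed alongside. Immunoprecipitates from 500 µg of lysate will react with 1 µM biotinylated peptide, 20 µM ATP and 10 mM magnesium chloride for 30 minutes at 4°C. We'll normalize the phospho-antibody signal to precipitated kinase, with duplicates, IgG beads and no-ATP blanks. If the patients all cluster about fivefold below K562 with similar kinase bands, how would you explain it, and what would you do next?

Since the signal is normalised to precipitated kinase, I can't explain the gap simply by K562's amplified BCR::ABL1. The patients' enzyme would be doing less work per molecule.

Could any primary sample read low just because of its source and handling? K562 goes through the procedure alongside, the kinase is washed on beads, and both react in the same buffer. Residual EDTA would have to approach the 10 mM magnesium to matter, which is implausible after washing. A general handling penalty would need to remove about 80% of the activity, uniformly in twelve samples, and I see little reason to expect that merely because cells come from patients.

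A more specific worry is that chronic-phase blood is rich in granulocytes, whose enzymes are released by Triton. Their proteases can destroy BCR::ABL1, but the pretreatment is aimed at that, and similar full-length bands would argue strongly against it. Dephosphorylation after lysis would not show in those bands, so I would keep phosphatase inhibitors in the lysis buffer and check it directly.

I also remember which cells I am comparing. K562 is a proliferating blast-crisis line, whereas these leukocytes are mostly maturing or mature myeloid cells. Differences in regulatory phosphorylation or bound partners could survive immunoprecipitation and plausibly give a fivefold gap.

My likeliest explanation is therefore that BCR::ABL1 really is less active in circulating chronic-phase cells, probably reflecting their maturation, and that K562 overstates activity in that population. Next I would lyse K562 together with patient cells, expecting additive activity if nothing is being inactivated, and blot for activation-loop phosphorylation. I would then compare sorted CD34-positive progenitors with granulocytes from the same patients, adding primary blast-phase cells if available. High activity in primary blasts would exclude a general effect of sample source, while the sorted fractions would separate maturation from disease phase.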